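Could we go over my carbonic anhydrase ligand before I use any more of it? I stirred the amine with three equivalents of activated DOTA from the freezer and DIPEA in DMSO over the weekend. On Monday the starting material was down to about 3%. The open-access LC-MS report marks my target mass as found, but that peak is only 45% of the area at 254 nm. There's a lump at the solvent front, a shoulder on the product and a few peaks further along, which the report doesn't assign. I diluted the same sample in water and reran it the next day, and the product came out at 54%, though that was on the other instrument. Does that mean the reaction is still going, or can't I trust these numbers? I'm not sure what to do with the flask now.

The coupling is essentially finished, but identify the later peaks before purifying. The rise could reflect the different instrument or side products hydrolysing to product, and neither figure is a yield.

- If you used the p-nitrophenyl ester, the later peaks may be nitrophenol or product carrying extra nitrophenyl groups (steps of 121). Convert the latter into product by heating the unacidified mixture at 70 °C for about 3 hours, testing an aliquot first.
- They could also be DOTA carrying extra ligands (steps of your amine's mass minus 18). Ask for the raw spectra.
- The front is probably DMSO and spent reagent, so leave it out of the integration.
- The shoulder could be a metal complex (+53 for iron), a conformer or DMSO distorting the peak. Check its mass.

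Then dilute tenfold with 0.1% aqueous TFA and run a shallow C18 gradient, freezing the mixture if you must wait. If extra ligands show up, add the amine slowly next time and stop once it is consumed.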